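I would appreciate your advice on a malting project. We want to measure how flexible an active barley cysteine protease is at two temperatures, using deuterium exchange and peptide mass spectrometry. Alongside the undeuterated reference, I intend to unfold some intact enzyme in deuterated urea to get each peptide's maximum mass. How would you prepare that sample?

Prepare two, one with an active-site inhibitor and one with matched solvent, and compare both with your undeuterated reference. Human prolyl oligopeptidase loses specific peptides in guanidine, leaving them uncorrectable. Whether your enzyme does so in urea, or how much an inhibitor would recover, is unknown. Use the solvent tube if it is complete. Otherwise, take restored peptides from the inhibited tube and the catalytic peptide, which a covalent inhibitor may hide, from the solvent tube if present. For peptides missing from both, check inhibition and preparation and report uptake uncorrected.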